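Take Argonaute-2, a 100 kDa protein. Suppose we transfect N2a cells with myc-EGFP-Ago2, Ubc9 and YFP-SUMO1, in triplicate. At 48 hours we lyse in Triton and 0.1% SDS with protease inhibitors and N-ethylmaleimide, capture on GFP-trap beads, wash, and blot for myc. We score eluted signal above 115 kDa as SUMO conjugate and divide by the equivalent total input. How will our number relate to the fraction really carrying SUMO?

Let's start by adding up what the myc antibody will see. Native Ago2 is about 100 kDa, but our construct also carries EGFP, about 27 kDa, and a myc tag. Unmodified myc-EGFP-Ago2 therefore runs at roughly 130 kDa. Attaching one YFP-SUMO1 adds about 40 kDa, taking it to roughly 170 kDa or somewhat higher, since branched conjugates migrate slowly. Our 115 kDa line lies below both.

That could still work if the beads captured only SUMO-bearing molecules. GFP-trap does bind YFP-SUMO1, but it also binds the EGFP on Ago2 itself. So we pull down Ago2 whether or not it is modified, and harsher washing won't help because this is direct, specific binding.

Could the unmodified form slip below our cutoff? It would have to run more than 10% below its predicted mass, which we have no reason to expect. Could it be a minor contributor? Only if most Ago2 were SUMOylated, whereas most SUMO targets have only a small fraction modified at any time, usually even with extra Ubc9 and SUMO1. Some conjugate may be lost during lysis, but N-ethylmaleimide limits that, and it cannot offset counting all the unmodified protein.

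Our number will therefore greatly overestimate the SUMOylated fraction. It will essentially measure the beads' recovery of tagged Ago2, and would stay high even with no SUMOylation at all. To fix it, we use myc-Ago2 without EGFP, lyse under denaturing conditions, dilute before capture, and correct for capture efficiency. If we keep this construct, we resolve the roughly 130 kDa parent from the band at 170 kDa or above and divide the shifted signal by total myc signal in the same lane. We should confirm that band with anti-SUMO1 and show that it disappears with conjugation-defective YFP-SUMO1.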